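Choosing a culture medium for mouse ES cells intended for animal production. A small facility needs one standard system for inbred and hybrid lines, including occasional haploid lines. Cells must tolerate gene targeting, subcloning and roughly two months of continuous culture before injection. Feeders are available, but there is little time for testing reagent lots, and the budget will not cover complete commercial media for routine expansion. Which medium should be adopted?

I would adopt serum/LIF on feeders with reduced-dose 2i. Use high-glucose DMEM, 15% ES-qualified FBS, 2 mM GlutaMAX, nonessential amino acids, 0.1 mM mercaptoethanol, 1,000 U/ml LIF, 3 µM CHIR99021 and 0.2 µM PD0325901. Feeders and serum support subcloning, while the inhibitors help inbred lines and soften differences between serum lots. Keep PD0325901 low, because prolonged culture at 1 µM can erode imprints and chromosome stability.

Buy a year's supply of one prequalified serum lot, feed daily, and split every two or three days. The alternatives have narrower uses:

1. Replace serum with 15% KnockOut Serum Replacement for diploid derivation or if a serum lot causes differentiation. Keep the feeders, and quench trypsin properly.
2. Replace PD0325901 with 1.5 µM CGP77675, a Src inhibitor, if imprint retention is the priority, checking growth on your lines first.
3. Omit both inhibitors for robust hybrid or 129 lines already proven in serum/LIF.
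4. Reserve standard N2B27 with full-dose 2i for brief use with difficult strains.

Make an exception for androgenetic haploids, which tend to lose paternal imprints in serum even with CGP77675. Derive them in option 2, then move them after one or two passages to homemade serum-free N2B27, keeping the feeders, LIF, CGP77675 and CHIR99021. Retention can vary, so check H19 DMR and IG-DMR methylation in each edited clone, and delete both regions if it won't hold.

No medium reliably preserves haploidy for two months, so sort haploids every two or three weeks. For all lines, freeze early, check chromosome counts and mycoplasma, and inject two or three independent clones.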